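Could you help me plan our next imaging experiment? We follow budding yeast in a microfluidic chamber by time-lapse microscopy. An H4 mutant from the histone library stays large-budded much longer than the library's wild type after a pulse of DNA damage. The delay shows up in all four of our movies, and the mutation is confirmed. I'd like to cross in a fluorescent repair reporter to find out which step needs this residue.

I would remake the mutant before booking more microscope time. Your movies follow many cells, but all descend from one stock. That stock could have acquired another mutation or become diploid, and sequencing the histone gene would reveal neither.

1. Run it on a flow cytometer with haploid and diploid references. If it has diploidized, it will still mate with your reporter strain, but the resulting triploid will give many dead or aneuploid spores.
2. Whatever the profile, transform the marked allele into a fresh haploid that has one H3-H4 locus replaced by another marker. Identify marker swaps, then verify them by flanking PCR and sequencing.
3. Cross in the reporter and the deletion of the remaining locus. Take a wild-type cassette through the same steps.
4. Confirm ploidy, freeze several independent isolates at once, and film them with and without damage. The untreated movies matter because a rebuilt mutant can be sicker than the original.

If the delay returns and tracks with the allele among spores, go on to the mechanism. If it disappears, that alone won't tell you why, since strain background could also account for the difference.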